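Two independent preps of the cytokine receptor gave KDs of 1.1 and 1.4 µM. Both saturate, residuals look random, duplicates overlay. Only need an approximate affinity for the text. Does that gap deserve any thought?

No, that is good agreement. A difference of about 1.3-fold is normal between independent preps, and small errors in protein concentration or fitting can easily account for it. With saturation, random residuals and overlaying duplicates, there is nothing to chase.

I'd write "the KD was approximately 1 µM (1.1 and 1.4 µM for two independent preparations)", and give the temperature, buffer and fitting model in the methods. Quoting both values is more informative than a standard deviation from two measurements.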